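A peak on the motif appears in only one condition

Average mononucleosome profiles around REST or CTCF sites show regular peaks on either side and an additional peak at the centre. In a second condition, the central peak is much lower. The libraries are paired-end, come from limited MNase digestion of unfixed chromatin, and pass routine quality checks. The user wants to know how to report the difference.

**Possible cause.** The mononucleosome filter may be admitting factor-protected DNA. Occupied sites can produce fragments near 122–137 bp, with a tail reaching core length.

**Remedy.** Rebuild the nucleosome profile from 162–188 bp fragments, which retain linker, and plot 122–137 bp alongside it. Forgo 138–161 bp despite the lost 147 bp reads.

Tune the cutoff on a plot of length against midpoint offset in the most strongly bound sample, raising it past the central cluster. Compare only similar digests under the same cutoffs. Bin midpoints at 10 bp, average three adjacent bins, and normalise to the plot's mean. The central peak should now belong to the short track. Inspect subsets by clustering on that peak and keeping membership fixed between conditions.

**Before reporting.** Perform factor ChIP for each condition and H3 ChIP at low and higher digestion. Fragile nucleosomes, especially at CTCF sites, may contribute central H3 that further digestion removes. Neither a gap nor intact arrays settles what is bound.

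**Limits.** Published observations are inconsistent. Recheck the windows in your data, particularly after changing digestion or adding crosslinking.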